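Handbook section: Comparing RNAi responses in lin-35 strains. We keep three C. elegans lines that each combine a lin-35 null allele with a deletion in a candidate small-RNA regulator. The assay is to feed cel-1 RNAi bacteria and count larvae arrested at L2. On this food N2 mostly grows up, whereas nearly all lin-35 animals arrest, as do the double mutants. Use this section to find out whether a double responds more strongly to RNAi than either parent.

Weaken the food only slightly with empty-vector bacteria, keeping your pilot mixtures between 50% and 100% RNAi culture. Arrest probably requires knockdown past a threshold, and with a clone that hardly affects N2, even lin-35 may only just cross it. Replacing a third of the culture can remove almost all arrest, so a series of 100%, 50%, 25% and 10% can skip the whole transition in its first step.

1. Match the densities of the RNAi and vector cultures, so that volume reflects dose.

2. Prepare 100%, 85%, 75%, 67% and 50% mixtures, calculated as RNAi volume divided by total volume. For 1 mL, take 1,000, 850, 750, 670 or 500 µL of RNAi culture and make up the rest with vector. This spacing matters most, because the useful window can be narrow.

3. Titrate on lin-35, since the more sensitive parent sets the baseline. Add a double if you have spare plates.

4. Pick the strongest mixture that leaves roughly 5–20% arrest, with two parts RNAi to one part vector as the first candidate. You are looking only for an increase, so a half-maximal baseline is unnecessary.

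5. If arrest collapses between neighboring mixtures, test between them or try the weaker one on the doubles, which may still respond. Go below 50% only if arrest stays high there.

6. Run each double and both parents on one plate batch, because small dose differences matter. Adjust the dose if all strains are near zero or all are near 100%.

7. Include vector-only plates for every genotype and avoid high temperatures, at which many synMuv B mutants arrest without RNAi.

8. Confirm with an inherently weak clone such as myo-2, to exclude an effect peculiar to cel-1. Enhancement beyond both parents supports separate pathways only if both alleles are null.

These ranges rest on thin evidence, and strain or induction conditions may shift them, so always run the pilot. Clones that fully affect N2 still warrant a wide series.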